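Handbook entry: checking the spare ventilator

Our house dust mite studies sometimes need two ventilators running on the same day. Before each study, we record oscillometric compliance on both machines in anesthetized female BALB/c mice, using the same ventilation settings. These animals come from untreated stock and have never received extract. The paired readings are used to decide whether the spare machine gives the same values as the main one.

1. Keep the ordinary oscillometry protocol. After mite exposure, it can miss a compliance loss of about a third that full-range loops from degassed lungs reveal. These mice are unexposed, so there is no allergic deficit to miss.
2. Calibrate both machines and test for leaks, because either fault can imitate disagreement.
3. Alternate which machine goes first and standardize recruitment inflations, because compliance drifts during ventilation.
4. Calculate the mean paired difference ± 1.96 standard deviations of the differences. Accept the spare if these limits meet your preset tolerance, since they cover most expected disagreements.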